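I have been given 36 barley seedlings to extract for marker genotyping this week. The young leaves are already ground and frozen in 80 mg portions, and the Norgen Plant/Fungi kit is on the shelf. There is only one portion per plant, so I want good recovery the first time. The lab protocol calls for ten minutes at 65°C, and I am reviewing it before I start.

Barley is a grass, and that decides my starting temperature. With this CTAB kit, room-temperature lysis improves recovery from young eudicot crop leaves such as squash, possibly because heat releases mucilage that hampers column binding. That benefit is not established in grasses, where dropping the heat may cost around a quarter of the yield. The grass evidence is thin, but it gives me no reason to gamble single portions. I will incubate for ten minutes at 65°C as written and measure each eluate by fluorometry.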